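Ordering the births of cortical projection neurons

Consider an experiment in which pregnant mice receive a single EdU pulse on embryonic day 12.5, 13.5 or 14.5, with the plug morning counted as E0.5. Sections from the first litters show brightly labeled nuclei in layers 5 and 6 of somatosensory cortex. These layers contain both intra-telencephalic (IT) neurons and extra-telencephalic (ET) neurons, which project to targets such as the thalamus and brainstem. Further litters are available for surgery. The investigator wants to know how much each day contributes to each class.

The answer depends chiefly on giving IT neurons a label of their own. A small injection into the internal capsule or cerebral peduncle marks mainly E13.5-born neurons and almost none born at E12.5. If everything unmarked is called IT, the oldest cohort becomes almost wholly IT, and the apparent birth order can reverse. Yet that cohort lacks callosal labeling too.

Positive identification is possible because young IT neurons broadly extend axons into the corpus callosum, including many that later withdraw them. Traced ET neurons almost never do.

1. Operate on postnatal day 5 (P5). Waiting until pruning is over loses about two thirds of layer 6 labeling.
2. Target the tract itself, since cortical injections reach only some axons. Begin with sites 1.0 and 1.4 mm behind bregma, both 0.5 mm lateral.
3. At each site, spread about 460 nl of 0.5% fluorescent cholera toxin B over depths of 1.05–1.35 mm, no faster than about 9 nl per second. Adjust coordinates in pilots until tracer is confined to the tract at two hours.
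4. In some pups, inject a second color subcortically.
5. Examine the hemisphere opposite the callosal injection at P10. Most upper-layer and layer 5A neurons, and roughly 30% in layers 5B and 6, should be labeled. Discard poor fills, which inflate the ET fraction. Expect almost no double tracing and little overlap with CTIP2.
6. Score callosally labeled deep-layer excitatory neurons as IT and the others as presumptive ET. For each layer and pulse, divide callosally labeled EdU neurons by all excitatory EdU neurons.

Traced ET births should peak at E13.5, whereas E14.5 supplies about half of layer 6 IT neurons and most of those in layer 5. The completeness of deep-layer callosal labeling is less certain than its specificity, so list neurons lacking both tracers separately and test them for TLE4.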